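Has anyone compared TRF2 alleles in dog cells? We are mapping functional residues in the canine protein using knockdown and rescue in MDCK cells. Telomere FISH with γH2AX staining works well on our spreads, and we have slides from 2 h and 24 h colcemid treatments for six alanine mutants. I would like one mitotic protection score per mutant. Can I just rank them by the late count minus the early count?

That ranking could put your fastest-failing mutant last. The subtraction treats everything present at 2 h as carried over from interphase, which is reasonable when deprotection needs some four hours of arrest. If a mutation brings it forward, you subtract away the very damage you want to measure.

Grow all the lines on coverslips without colcemid and count telomeric γH2AX foci in about 45 interphase nuclei each, on three independent occasions. Make sure that depletion produces foci and wild-type TRF2 removes them. Then give each mutant three numbers, namely its mean excess over wild-type rescue in nuclei, in 2 h spreads and in 24 h spreads.

Where only the last is raised, your subtraction is fine. Where nuclei are normal but 2 h spreads are raised, report accelerated mitotic deprotection, and treat the subtraction as later accumulation only. Where nuclei are raised, the early foci may be partly inherited, but nuclear counts cannot be deducted because detection differs.

The evidence that one substitution shortens the delay is limited to fixed human fibroblasts expressing ectopic TRF2. Check any canine candidate with shorter arrests and G2-staged nuclei.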